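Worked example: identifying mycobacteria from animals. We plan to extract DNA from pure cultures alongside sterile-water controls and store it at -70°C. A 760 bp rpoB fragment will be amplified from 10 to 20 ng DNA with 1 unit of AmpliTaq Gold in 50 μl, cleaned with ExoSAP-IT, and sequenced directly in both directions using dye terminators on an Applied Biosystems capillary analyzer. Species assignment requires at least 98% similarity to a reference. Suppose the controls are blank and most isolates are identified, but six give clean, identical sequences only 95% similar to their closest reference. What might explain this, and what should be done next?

The obvious reading is that the six isolates belong to one mycobacterial taxon that is missing from the reference set. It could be an undescribed species, or a named species whose rpoB sequence for this region has not been deposited.

Could variation in the instrument, reagent lot or DNA aliquot have produced the mismatch instead? A 5% difference over 760 bp is about 38 bases, and roughly 23 of them would have to be wrong for these isolates to reach the 98% threshold. Clean Sanger reads confirmed on both strands typically contain no errors, or at most one or two. Poor reagents or template cause weak or mixed peaks, and would not write the same dozens of clean substitutions into six samples while other isolates are identified normally. Direct sequencing also averages out occasional polymerase errors, because 10 to 20 ng of DNA supplies roughly a few million starting genomes.

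The divergence is therefore real. We should report the six as unidentified Mycobacterium species, sequence their 16S rRNA and hsp65 genes, and place them in a phylogeny with type strains. If they remain distinct, whole-genome comparison, using about 95–96% average nucleotide identity as the species boundary, together with growth and biochemical characterisation, can establish their status. For now, they represent a distinct rpoB type and a candidate new species.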